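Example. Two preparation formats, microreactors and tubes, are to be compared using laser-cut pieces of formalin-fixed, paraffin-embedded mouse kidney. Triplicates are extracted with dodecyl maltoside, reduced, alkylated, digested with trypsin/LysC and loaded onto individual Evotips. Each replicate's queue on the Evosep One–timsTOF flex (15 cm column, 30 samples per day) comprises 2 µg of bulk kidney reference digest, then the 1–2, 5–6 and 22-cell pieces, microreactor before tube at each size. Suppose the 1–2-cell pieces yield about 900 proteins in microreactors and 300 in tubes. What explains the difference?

Evotips are disposable, but every sample shares the analytical column, which releases some retained peptides into the next run. One or two cells contain roughly 0.2–0.5 ng of protein, so even 0.02% carryover from the 2 µg reference adds a comparable 0.4 ng. The smallest microreactor sample always follows that reference, while its tube counterpart meets a cleaner column.

Carryover could therefore explain much or all of the 600-protein gap, and no microreactor advantage can be claimed. The residue consists of kidney peptides, and triplicates simply repeat the bias. Rerun with the reference last, wash until blanks are clean before each queue, and randomise format order within each size.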